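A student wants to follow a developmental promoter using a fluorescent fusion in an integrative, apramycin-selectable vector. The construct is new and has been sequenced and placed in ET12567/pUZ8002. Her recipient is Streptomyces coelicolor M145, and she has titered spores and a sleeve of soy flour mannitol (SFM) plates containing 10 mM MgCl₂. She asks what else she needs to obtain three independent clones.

Expected colonies equal viable recipients multiplied by transfer frequency, and that frequency depends on strain, agar and donor. For an untested isolate, it might be effectively zero on SFM, which justifies adding casein starch agar and a second donor. M145, however, conjugates well on SFM, and it restricts methylated DNA, making ET12567 appropriate. Both uncertainties are therefore settled, and about 10⁸ spores should supply ample clones. She should mate on her existing plates, overlay with nalidixic acid and apramycin the next morning, and confirm integration in three colonies by PCR.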